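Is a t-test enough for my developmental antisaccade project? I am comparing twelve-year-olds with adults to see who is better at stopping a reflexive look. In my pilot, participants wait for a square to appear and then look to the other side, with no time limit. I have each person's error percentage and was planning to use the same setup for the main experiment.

Best answer: Make fixation offset the go signal, show the square 0–350 ms later, and require movement within 450 ms of offset. Keep the guesses. Error percentages alone confound reflexes, forgetting and waiting.

With several thousand trials each, plot accuracy against saccade onset minus square onset. Expect a dip near 100 ms, although unhurried designs like yours often produce reflex-like errors at 160–250 ms. Compare when each age recovers to 75%, and estimate lapses only from its own plateau. Labs report mixed results, so pilot to check that both dip and plateau appear.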